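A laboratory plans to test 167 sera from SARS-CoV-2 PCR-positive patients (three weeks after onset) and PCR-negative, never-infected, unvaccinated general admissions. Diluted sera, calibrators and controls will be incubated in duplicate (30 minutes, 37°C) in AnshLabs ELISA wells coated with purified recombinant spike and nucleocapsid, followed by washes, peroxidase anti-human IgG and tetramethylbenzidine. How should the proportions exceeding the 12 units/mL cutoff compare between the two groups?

Let's follow an IgG molecule from a patient three weeks into illness. By then most patients have made IgG against spike, nucleocapsid or both, and our molecule stays stable through serum separation and dilution. During 30 minutes at 37°C it diffuses to the coated surface and binds. It need not reach equilibrium, because the calibrators get the same incubation. It holds on through the washes, picks up the peroxidase conjugate and generates colour.

Now we follow an antibody from a general admission. Could it stay behind and fool us? If it recognises influenza, respiratory syncytial virus, hepatitis viruses, HIV, Haemophilus or nuclear antigens, it finds no matching target among these purified proteins and leaves in the wash. Rheumatoid factor is mostly IgM, needs bound IgG to hold on to, and is not what our conjugate detects. Seasonal coronavirus antibodies have a better chance through conserved regions, but usually bind too weakly in diluted serum to cross the cutoff. To erase the group difference, such binding would have to be both strong and common, whereas we expect only occasional cases.

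We might also miss patients whose IgG is late or weak, particularly after mild illness or immunosuppression, but at three weeks they should be a small minority.

So we expect a large majority of PCR-positive sera to exceed 12 units/mL, roughly 90% or more, against none to a few percent of the never-infected, unvaccinated admissions. We can read that difference as real SARS-CoV-2-specific IgG.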